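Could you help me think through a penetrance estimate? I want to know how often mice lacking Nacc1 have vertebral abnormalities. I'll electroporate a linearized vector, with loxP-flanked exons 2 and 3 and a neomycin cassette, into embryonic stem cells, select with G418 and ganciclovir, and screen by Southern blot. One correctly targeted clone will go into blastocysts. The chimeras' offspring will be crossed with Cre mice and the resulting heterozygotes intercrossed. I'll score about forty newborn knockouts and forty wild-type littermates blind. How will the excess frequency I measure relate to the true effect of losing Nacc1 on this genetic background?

With a single clone, it is natural to wonder whether an extra vector copy has disrupted another gene. Ganciclovir selects against random integrants that retain thymidine kinase, and the Southern screen confirms the targeted locus, although only an internal probe would reveal copies elsewhere. More decisively, an unlinked insertion would segregate independently of Nacc1 through your crosses. It would either be lost or turn up equally in knockouts and wild-type littermates, so it would not create an excess. To mislead you, it would have to escape selection, land close to Nacc1 and itself affect the vertebrae, which is a remote combination.

Blind scoring of littermates also lets you subtract the background rate of abnormalities. With forty per group, the 95% interval on that difference will be roughly 15 to 20 percentage points either way at intermediate frequencies, and narrower if abnormalities are rare. Your measured excess should be a fair estimate of the effect of losing Nacc1 in newborns on this background, within that sampling error.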